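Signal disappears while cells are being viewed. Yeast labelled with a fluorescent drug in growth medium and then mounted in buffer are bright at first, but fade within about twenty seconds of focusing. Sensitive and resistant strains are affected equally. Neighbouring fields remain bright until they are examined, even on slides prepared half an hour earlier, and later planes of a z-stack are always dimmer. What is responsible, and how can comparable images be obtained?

This is photobleaching. Only illuminated fields fade, whereas efflux or washout would affect the whole slide.

1. Find and focus cells in transmitted light, then capture an unexposed field, opening the shutter only during acquisition.
2. Reduce excitation to about 10 to 20% of its current level, compensating with 2 × 2 binning or more gain.
3. Quantify single mid-cell planes. If you need stacks, use a few planes with identical spacing and order.
4. Keep settings identical across strains, and space fields beyond the illuminated area.

To check the settings, take ten consecutive images of one field and aim for under 5% loss overall. If fading persists, compare first exposures only or use flow cytometry. Avoid fixatives and glycerol antifade mountants, which can redistribute the drug.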